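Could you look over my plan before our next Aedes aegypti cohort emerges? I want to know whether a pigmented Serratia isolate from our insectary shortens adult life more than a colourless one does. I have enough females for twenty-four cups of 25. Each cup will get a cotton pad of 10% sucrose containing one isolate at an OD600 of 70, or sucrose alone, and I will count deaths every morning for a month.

The usual design makes that pad the only drink, so deaths reflect water restriction as well as infection. Sucrose controls cannot correct this, since their meal doubles as clean water. Nor does it cancel between isolates: water may add a few days with a harsh strain and well over a week with a mild one.

Give half the cups in each treatment, controls included, a second pad of sterile water, too far away to wick. Replace it daily. Keep the other half without water for comparison. Renew all sugar pads together, and offer no clean sugar beside the bacteria.

Water could reduce intake, so plate about six guts per group from spare cups on selective agar at 24 to 48 hours. Look for at least four positives in exposed groups and none in controls, then recount later.

For each treatment, subtract median survival without water from that with water. Test the strain-by-water interaction, accounting for cup and cohort, and report both conditions. Evidence for those rough sizes is thin, so rely on your own comparison.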